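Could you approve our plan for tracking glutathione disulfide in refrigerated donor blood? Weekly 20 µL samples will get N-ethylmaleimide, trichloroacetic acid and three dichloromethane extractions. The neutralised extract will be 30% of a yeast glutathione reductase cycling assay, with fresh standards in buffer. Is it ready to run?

Not quite, because a large dose of treated sample is being judged against untreated standards. Substances that survive preparation can slow a detection reaction and hide its target. DNA from cat faeces, for instance, can carry enough inhibitors to conceal parasites from PCR.

Your likely stowaway is dichloromethane dissolved in the aqueous layer. Values will come out about twofold low, and early oxidation could go unnoticed.

Extraction with that solvent roughly halves the reductase rate, and chloroform or ethyl acetate is worse. Remove the N-ethylmaleimide with three rounds of 1-octanol, using five volumes and two minutes of shaking each time, then spinning and discarding the top layer. You will keep about 95% of the rate without evaporating anything. Give the standards the same treatment.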